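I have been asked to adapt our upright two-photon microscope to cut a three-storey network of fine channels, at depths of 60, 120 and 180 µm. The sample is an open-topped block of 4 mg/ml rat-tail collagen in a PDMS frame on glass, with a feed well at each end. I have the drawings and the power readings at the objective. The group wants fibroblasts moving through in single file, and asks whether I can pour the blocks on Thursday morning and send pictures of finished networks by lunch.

A lunchtime picture could show a perfect network that is only trapped gas. The laser pushes collagen aside with bubbles lasting from tens of seconds to two hours, and in newly set gel the channels shut as those bubbles collapse. Incomplete crosslinking is the likely cause, so a different microscope won't rescue me. I need to pour on Wednesday.

First I'll treat the glass and PDMS with aminosilane, then glutaraldehyde, so the collagen stays attached. I'll cast it, set it thermally and leave it hydrated for about 24 hours. That wait matters most, and my calibration blocks get it too.

On Thursday I'll start at 800 nm and 1.2–1.4 W with a 40×, 0.8 NA water objective. With the optics fixed, dose goes as power divided by scan speed. Roughly 2 × 10⁵ J/cm² is a guide to where cavitation begins, but I must find our own threshold. Below it I expect tracks no wider than about a micron, and above it lumens of around 8–10 µm. Deeper horizontal channels come out narrower, so each storey needs its own calibration.

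After writing, I'll let all the bubbles disappear, measure cross-sections by confocal reflectance and perfuse roughly 0.5 µm fluorescent beads. Beads must go before cells, which would block them. If a lumen has shut, I'll check the casting time before suspecting clogs or adding pressure.

For single file I'll begin near 8 µm and tune for our fibroblasts. Tighter channels hinder entry, while 12 µm connects better but lets several cells in together.

The day's wait rests on qualitative evidence for this collagen, with no established minimum. If the group needs a faster turnaround, I'll write one pattern in blocks of several ages and take the youngest that reliably stays open and carries beads once the gas is gone.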